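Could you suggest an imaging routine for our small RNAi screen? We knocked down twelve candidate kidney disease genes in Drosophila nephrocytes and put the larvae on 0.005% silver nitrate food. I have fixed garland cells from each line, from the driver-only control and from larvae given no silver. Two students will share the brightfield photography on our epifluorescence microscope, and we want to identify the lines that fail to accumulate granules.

Have both students expose every cluster to the same timed UV dose before photographing it. Untreated silver deposits may be faintly yellow, making healthy lines look like hits. UV leaves them permanently brown.

Agree on one objective, attenuation setting and fluorescence field aperture, and start with the mercury lamp warm. Try 10 seconds through the DAPI filter. That figure is only a working value, so first follow a spare driver-only sample from zero through 5, 10, 20 and 40 seconds in total, and pick the point where browning levels off. Fix the camera settings on that sample.

The routine is then to find a cluster by transmitted light, expose it once, close the shutter and collect a brightfield focus stack. Nobody should hunt in the DAPI channel, expose neighbouring fields twice or pass over clusters that seem empty.

The no-silver cells should stay free of brown granules after identical handling. Score hits by loss of granules, without converting shade into silver content, and follow them up with a short fluorescent dextran pulse to check uptake itself.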